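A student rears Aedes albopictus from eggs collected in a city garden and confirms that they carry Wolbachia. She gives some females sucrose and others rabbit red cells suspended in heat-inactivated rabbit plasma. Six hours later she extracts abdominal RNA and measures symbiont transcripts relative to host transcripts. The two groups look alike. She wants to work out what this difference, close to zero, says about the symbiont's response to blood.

Let S be mean log abundance on sugar. Unheated blood adds a response B, giving U = S + B. Heating disables components that would remain active in the gut, adding its own effect T, so H = S + B + T.

She measured H − S = B + T. Zero could mean no response, or a response that heating removed. More replicates cannot separate these.

She must therefore measure U. Split one plasma batch, heat half at 56°C for 30 minutes, and feed both with identical red cells alongside sugar. Then B = U − S and T = H − U.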